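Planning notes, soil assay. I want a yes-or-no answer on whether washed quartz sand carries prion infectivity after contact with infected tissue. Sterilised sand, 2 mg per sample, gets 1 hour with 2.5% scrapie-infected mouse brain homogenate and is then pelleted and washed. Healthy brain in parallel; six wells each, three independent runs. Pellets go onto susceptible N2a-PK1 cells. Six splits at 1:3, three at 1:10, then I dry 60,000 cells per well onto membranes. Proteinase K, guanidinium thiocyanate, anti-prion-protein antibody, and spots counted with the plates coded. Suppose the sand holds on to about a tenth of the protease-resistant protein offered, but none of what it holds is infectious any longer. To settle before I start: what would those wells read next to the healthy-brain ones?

They should read the same as the healthy-brain wells, with only a few background spots at most. The sand does bring in protease-resistant protein that the antibody would recognise, so could leftovers pass for infection? Six 1:3 splits and three 1:10 splits dilute it about 730,000-fold, starting from only a tenth of the protein offered. Grains that settle and stay behind reduce the transfer further. Even a million stainable particles at the start would leave roughly one in the final culture. A clear excess of spots requires cells to keep making new prion protein aggregates as they divide, which non-infectious material cannot trigger. Expected result in all three runs: no detectable infectivity.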